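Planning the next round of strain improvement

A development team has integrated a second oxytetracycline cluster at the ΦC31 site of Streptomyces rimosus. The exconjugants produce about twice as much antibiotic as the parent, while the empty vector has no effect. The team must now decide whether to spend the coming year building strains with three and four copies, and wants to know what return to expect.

That investment assumes dosage caused the gain, yet the added cluster also changed surroundings. One relocated copy can perform as well as two copies, or merely restore parental output. Before forecasting, delete the native cluster, confirm that production stops, and integrate one verified copy at the ΦC31 site. Ferment independent clones (titer R) beside empty-vector (E) and two-copy (D) strains. If R matches E while D exceeds both, further copies are worth trying. If R matches D, relocation suffices, although precursors may cap both. Intermediate values suggest both contribute. Evidence is limited and laboratories disagree, so test your own background.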